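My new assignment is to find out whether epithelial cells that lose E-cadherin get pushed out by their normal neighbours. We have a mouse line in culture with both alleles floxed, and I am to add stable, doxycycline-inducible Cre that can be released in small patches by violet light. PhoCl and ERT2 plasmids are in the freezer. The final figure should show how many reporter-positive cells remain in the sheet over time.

First I must build the right fusion: full-length Cre with its N-terminus exposed, one PhoCl, then tandem ERT2 domains. That lets one cleavage drop both anchors. Caging each end looks safer, but it can photoconvert without recombining, and I might mistake absent labelled cells for extrusion. Dark leak would spoil the normal neighbours, so I will try 2-10 nM doxycycline for only 24 hours, rinse, and illuminate at once. The design is not widely validated, so I will verify reporter switching and E-cadherin loss against unlit controls through day six before interpreting any disappearance.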